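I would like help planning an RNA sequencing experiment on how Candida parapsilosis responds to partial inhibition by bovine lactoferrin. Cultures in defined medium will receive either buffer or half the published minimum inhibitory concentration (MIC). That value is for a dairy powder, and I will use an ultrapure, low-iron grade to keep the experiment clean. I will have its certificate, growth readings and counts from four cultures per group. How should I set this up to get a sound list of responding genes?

A gene list obtained at that borrowed dose could describe barely inhibited cells while you present it as the response near the MIC. Highly pure lactoferrin can be around eightfold less potent than dairy powder, even when both have had iron removed in the same way. Your intended half MIC could thus be nearer a sixteenth, and the certificate would not tell you. Settle the dose before extracting any RNA.

1. Obtain a second source, preferably a powder known to be active. Measure both MICs together, in replicate, with the strain and medium you will use for sequencing. This is the step that matters most. If the values are measurable and agree within replicate variation, note the lot and go to step 6.

2. If they clearly differ, reserve some of each untreated. Dialyse a second portion against citrate at pH 3 for 24 hours and then water for 24 hours. Give a third portion ferric nitrilotriacetate at two irons per protein for 1 hour at pH 7.4, and clear the excess by 48 hours of dialysis against water.

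3. Assay protein afresh, so that you do not mistake dilution for weakness. Get iron by ICP-MS and calculate percent saturation as 100 × molar iron / (2 × molar protein).

4. Determine all six MICs in one run. Portions of the same product show what iron does. Expect active powder to lose measurable activity at about 70% saturation, and no gain from depleting powder already low in iron.

5. Compare the two depleted portions. If the weaker has improved enough to close the gap, that points to iron. If the gap survives at similarly low saturation, the products differ in another way. Its cause is unknown, so do not assign every response to a powder to intact lactoferrin.

6. Reserve enough of one measurably active lot for all the cultures, name it alongside your gene list, and dose at half its own MIC.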